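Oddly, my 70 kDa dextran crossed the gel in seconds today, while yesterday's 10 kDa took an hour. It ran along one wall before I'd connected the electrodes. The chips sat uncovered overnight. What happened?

The gel almost certainly dried overnight and shrank away from the wall, leaving a gap for the dextran to flow through. With no electrodes connected, a small difference in liquid level or the push from your pipette is enough to drive that. Diffusion through intact gel would be slower for 70 kDa than for 10 kDa, so exclude today's run as a leak.

To confirm it, look along that wall in brightfield or phase contrast for a gap or a retracted gel edge. In fluorescence, you should see a bright stripe beside a mostly dark gel. If the dye has already spread everywhere, add some 1 µm fluorescent beads, which will stream through a gap but stop at an intact gel face.

I'd cast fresh chips and treat the others left uncovered as suspect. Soaking may swell the gel back into place, but it won't reliably restore adhesion or the original pore structure. Next time, fill the side channels with buffer as soon as the gel sets, cover the ports, and store the chips in a sealed box with wet tissue.

If a chip kept wet does the same thing, the next suspect is loading pressure, particularly if the leak appears just as you pipette. Add the sample gently to the reservoir without sealing the tip into the port, and keep the levels equal on both sides. If gaps are there before loading, look for bubbles trapped during casting or poor adhesion. For collagen or similar protein gels in PDMS, coating with polydopamine helps (1 to 2 mg/mL dopamine in 10 mM Tris, pH 8.5, for an hour or two, then rinse and dry).

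Before every run, watch the loaded chip for ten minutes with the field off, and only use it if the front stays even. Yesterday's hour is plausible for intact gel, so keep that result if its images show an even front too.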